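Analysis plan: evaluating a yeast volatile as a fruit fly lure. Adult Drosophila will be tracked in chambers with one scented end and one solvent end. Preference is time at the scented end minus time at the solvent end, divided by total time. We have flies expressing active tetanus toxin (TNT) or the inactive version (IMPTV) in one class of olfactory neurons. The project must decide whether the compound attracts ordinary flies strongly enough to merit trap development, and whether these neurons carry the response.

Flies expressing inactive tetanus toxin can be partly impaired, scoring below non-expressing flies but above silenced ones. Judging the lure by the IMPTV group could therefore lead us to discard a good attractant.

The development decision will rest on flies that make neither protein, bred to carry UAS-TNT with the driver's empty landing site. We will select the dose from their dose-response curve, then test them alongside both toxin groups in a shared genetic background. Driver-only flies will check for GAL4 effects.

With chambers as replicates, we will calculate means for non-expressing (B), IMPTV (I) and TNT (T) flies, and Tukey confidence intervals for each difference. B is normal attraction, and B − T is the whole deficit. Of that, B − I occurs without synaptobrevin cleavage, while I − T is attributable to synaptic block if expression is comparable.

IMPTV is sometimes harmless, and its effect with this odor is unknown. We will accept I as near normal only if B − I is small with a narrow interval. A nonsignificant difference will not suffice.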